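Attaching a label changes a molecule's surface, and so can change what it touches.

In NMR, a supposedly inert reference label can restrict a carrier protein's flexible arm, probably by sticking to the protein, although the mass is correct. A closely similar label causes no such peak-splitting disturbance in the spectrum.

In peptide fibers, two building blocks can appear to mix differently when their fluorescent dyes are exchanged, probably because each dye disturbs each block differently. In both fields, seemingly equivalent pairings of label and carrier behave differently.

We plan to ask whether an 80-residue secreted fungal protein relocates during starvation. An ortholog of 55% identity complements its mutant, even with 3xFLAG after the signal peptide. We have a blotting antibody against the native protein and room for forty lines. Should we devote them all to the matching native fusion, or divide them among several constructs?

The first option trusts one pairing because a similar one works, although added charge or bulk may affect each carrier differently.

| Case | Assumed equivalent | False reassurance |
|---|---|---|
| NMR | Two labels | Correct mass |
| Fibers | Two dye assignments | Agreeing replicates |
| Fungus | Two tagged orthologs | Correct compartment |

All forty lines could therefore display an inactive protein, whose movements might say nothing about the working one.

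Divide them. Shared function does not guarantee shared tag tolerance: one ortholog can keep full activity while the other loses it all, and the reason is unknown. Build the matching fusion, a shorter tag and a different position, and maintain the tagged ortholog. Quantify rescue beside wild type, mutant and untagged complement before expanding anything. Should every native fusion fail, report the ortholog's images as a surrogate. Verify them by blotting fractions of fed and starved untagged cultures, including compartment markers and a lysis control.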